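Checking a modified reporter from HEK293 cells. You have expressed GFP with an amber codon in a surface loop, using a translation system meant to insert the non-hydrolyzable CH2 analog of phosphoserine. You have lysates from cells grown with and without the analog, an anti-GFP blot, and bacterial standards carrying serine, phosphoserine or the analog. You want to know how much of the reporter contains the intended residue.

Run a Phos-tag gel for less time than it takes to separate phosphoserine from serine, starting with 8% acrylamide at 25 mA for 100–120 minutes. Although its higher second pKa suggests an intermediate band, the analog can run far above both forms, and long runs can smear it until it is missed. Let serine and phosphoserine co-migrate, blot the whole resolving gel, and calculate upper / (upper + lower). The upper band must depend on added analog. Evidence for this order is limited, so check it against your standards.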